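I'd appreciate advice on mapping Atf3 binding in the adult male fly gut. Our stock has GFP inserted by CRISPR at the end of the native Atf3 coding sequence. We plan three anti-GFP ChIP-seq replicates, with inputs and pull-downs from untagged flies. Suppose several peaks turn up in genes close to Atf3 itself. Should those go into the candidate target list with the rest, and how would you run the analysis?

Yes, include them if they meet the same criteria as the rest. Peaks around a factor's own gene need special handling when it is expressed from a large genomic transgene. With an Atf3 BAC, calls accumulate across the clone's source interval despite control subtraction. Your GFP sits in the native gene, so there is no additional copy of the neighborhood and no cloned interval to set aside. Ordinary peak calling is right.

Align the reads, check library quality and apply your usual mapping and blacklist filters. Call peaks for each replicate against its input. Use the untagged pull-downs to remove regions that the GFP antibody or beads recover without the tagged protein, and retain peaks that reproduce across replicates.

Run motif discovery to characterize the resulting set, then assign peaks to genes with one distance rule throughout the genome. Put any neighbors of Atf3 that pass those steps on the candidate list, and rank them exactly as you rank the other genes.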